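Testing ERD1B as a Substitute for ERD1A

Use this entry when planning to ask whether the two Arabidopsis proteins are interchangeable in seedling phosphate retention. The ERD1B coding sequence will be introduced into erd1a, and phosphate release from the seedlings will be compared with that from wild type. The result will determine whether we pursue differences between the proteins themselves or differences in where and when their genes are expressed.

1. Drive ERD1B-GFP from the ERD1A promoter. This choice matters most, because even ERD1A fails the efflux test when strongly expressed from 35S. Such lines release two to three times the wild-type amount, against about twice for the knockout. Whether excess ERD1B does likewise is uncertain, so high release from a 35S line could not show that the proteins differ.

2. Include ERD1A-GFP under the same promoter. It restores normal release and therefore shows that the assay can detect rescue. Also grow wild type and empty-vector erd1a to define the two ends of the scale.

3. Keep several independent lines per construct, and check transcript levels and Golgi fluorescence. Insertion sites affect expression. Favor levels close to that of endogenous ERD1A over the brightest seedlings.

4. Load age-matched seedlings with labeled phosphate, rinse them, and sample the medium over time. Express release as a fraction of the total label taken up, so that differences in size and uptake do not pass for differences in retention.

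5. Measure sulfate release in parallel. A change confined to phosphate argues against general leakiness, while a rise in both calls for a check on seedling damage.

6. Record growth, but do not score substitution from it. Plants overexpressing ERD1A grow well while still losing excess phosphate.

7. Handle any 35S:ERD1B work as its own experiment, in wild type with an empty-vector control and an unrelated solute. It tells you what surplus protein does, which is a different question from replacement.

8. Decide from the ERD1A-promoter lines. If ERD1B is present in the Golgi but release stays high while the ERD1A control rescues, pursue differences between the proteins. If release returns to wild type, conclude that ERD1B can substitute in this assay and turn to the genes' expression patterns.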